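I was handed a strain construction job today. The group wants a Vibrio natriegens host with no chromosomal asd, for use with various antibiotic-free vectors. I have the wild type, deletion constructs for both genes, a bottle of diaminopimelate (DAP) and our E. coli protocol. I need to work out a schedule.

That protocol assumes an empty host can live on supplied DAP. This species seemingly cannot, possibly for lack of import, so I would probably stall at the second deletion. A curable helper expressing asd1, free of guide targets and homology arms, must go in beforehand. Then I can remove the last chromosomal copy and verify by PCR and sequencing. Each asd-bearing vector will enter before the helper leaves. The evidence is thin, so I will also try the deletion with an empty vector on DAP, without letting my schedule depend on it.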